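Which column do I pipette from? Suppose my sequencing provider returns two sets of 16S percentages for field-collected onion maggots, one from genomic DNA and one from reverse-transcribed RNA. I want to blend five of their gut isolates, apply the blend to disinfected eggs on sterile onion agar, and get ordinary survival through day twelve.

The popular pick is RNA, because DNA includes dead bacteria. Use the DNA column instead. Onion maggots survive normally on a blend that roughly follows DNA, while one that roughly follows RNA is worse for them than having no bacteria.

Bring the isolates to equal density and pipette volumes in proportion to their DNA percentages. Comparisons of the two templates vary from lab to lab, so rear germ-free and natural-community larvae alongside yours. Keep the blend if day-twelve survival and weight match the natural group, and rework its ratios or strains if they don't.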